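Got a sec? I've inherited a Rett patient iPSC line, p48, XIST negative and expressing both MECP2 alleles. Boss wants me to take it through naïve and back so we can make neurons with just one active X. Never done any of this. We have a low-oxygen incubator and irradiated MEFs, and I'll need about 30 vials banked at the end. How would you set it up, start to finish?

Your line sounds eroded, so I'd reset in PXGL, allowing three to four months.

- Karyotype and freeze backups first, as resetting permanently erases most imprints.
- On MEFs at 5% oxygen, give three days of N2B27 with 1 µM PD0325901, 10 ng/mL LIF and 1 mM valproate.
- Replace valproate with XAV939 and Gö6983 (2 µM each). Feed daily, splitting with Accutase and 10 µM Y-27632.
- Sort SUSD2-positive cells, confirm XIST returns over five to ten passages, and freeze reserves. If resetting fails, try 5iLAF, though it's less genetically stable.
- Capacitate on Geltrex in N2B27 with 2 µM XAV939 for ten days, then clone and expand in E8. XIST can disappear sooner in XAF (XAV939, activin A, FGF2).
- Bank your 30 vials early, since erosion recurs even in E8, from karyotypically normal clones with overlapping XIST and H3K27me3 domains and monoallelic MECP2. Recheck in neurons.

Silencing often favors the originally inactive X, so look for early-passage stocks too, which might supply both mutant-expressing and wild-type-expressing clones.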